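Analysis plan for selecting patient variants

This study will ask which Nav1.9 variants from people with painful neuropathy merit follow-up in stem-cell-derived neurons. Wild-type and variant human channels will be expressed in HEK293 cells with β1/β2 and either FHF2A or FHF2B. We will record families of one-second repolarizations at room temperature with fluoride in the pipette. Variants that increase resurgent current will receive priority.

Repolarized Nav1.9 carries a slow, sustained current in these cells whether or not an A-type FHF is present, and A-type FHFs add a separate, fast resurgent current. An unrestricted maximum after the tail could therefore promote a variant that changes only the sustained component.

Linear leak will be estimated where channels are closed and subtracted. For each variant, normalized FHF2A traces will be overlaid on FHF2B traces, which serve as the negative control. The primary outcome will be the largest inward current from 4 ms until before slow current develops, divided by the peak transient at −30 mV. This interval is usable but may miss the true peak, so we will inspect each variant for altered timing.

Current after 990 ms will be a secondary outcome. It will not be subtracted, since it arises after the hump. It is probably window current, but a separate persistent gating mode is not excluded.

Variants will be prioritized for increased resurgence on the early outcome alone, and those affecting only late current will be listed separately.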